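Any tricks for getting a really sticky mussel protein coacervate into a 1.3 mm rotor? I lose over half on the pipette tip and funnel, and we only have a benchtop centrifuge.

Spin it straight into the rotor so you never pipette the dense phase. A benchtop centrifuge is usually enough.

1. Seat the rotor, bottom cap fitted, in a snug support inside a microcentrifuge tube, with a trimmed low-retention tip as the funnel.
2. Trigger coacervation in the funnel, or load the fresh, still runny suspension.
3. Spin at 5,000 to 10,000 g for 5 to 10 minutes, ideally in a swinging bucket. Remove the supernatant and repeat. You only need about 2 to 3 µL.
4. Leave room for the cap, seal, and clean the outside.

For material already stuck, put the tip in the funnel and spin it through. If your protein contains DOPA, keep it as acidic as coacervation allows, since oxidation crosslinks it. Rehearse with unlabelled material first.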